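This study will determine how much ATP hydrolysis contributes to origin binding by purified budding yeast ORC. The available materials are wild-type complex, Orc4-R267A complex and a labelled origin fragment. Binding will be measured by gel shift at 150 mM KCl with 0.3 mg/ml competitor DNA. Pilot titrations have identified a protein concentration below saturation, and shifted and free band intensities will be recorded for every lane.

Reading the gap between mutant and wild type as the contribution of hydrolysis would exaggerate its importance. Despite normal footprints in milder buffer, R267A lacks the roughly sevenfold ATP stimulation expected here.

Our primary contrast will therefore be wild type with ATPγS against wild type with ATP, which should bind similarly. We will calculate shifted/(shifted + free) and normalise to wild type with ATP within each gel. Both proteins will be tested with each nucleotide and with neither. Mutant deficits that wild type with ATPγS does not share will not be attributed to hydrolysis. Long incubations will include an ATPγS turnover check.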